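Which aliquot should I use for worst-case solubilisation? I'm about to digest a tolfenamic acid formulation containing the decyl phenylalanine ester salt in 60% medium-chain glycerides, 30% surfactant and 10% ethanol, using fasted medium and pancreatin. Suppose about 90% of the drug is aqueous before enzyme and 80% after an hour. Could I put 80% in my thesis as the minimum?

No, you need an early aliquot too. In that vehicle, this salt shifts into dense oil and some precipitate within minutes of adding pancreatin, and most of the drug returns to the aqueous phase by an hour. Your 80% would describe the recovered state.

Try about 5 minutes first, adjusting the timing to your own profile. Quench lipase immediately, centrifuge all aliquots alike, exclude the oil and correct for dilution. A value clearly under both ends in replicate runs confirms the dip. Put the pre-enzyme, early and final values in your thesis.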